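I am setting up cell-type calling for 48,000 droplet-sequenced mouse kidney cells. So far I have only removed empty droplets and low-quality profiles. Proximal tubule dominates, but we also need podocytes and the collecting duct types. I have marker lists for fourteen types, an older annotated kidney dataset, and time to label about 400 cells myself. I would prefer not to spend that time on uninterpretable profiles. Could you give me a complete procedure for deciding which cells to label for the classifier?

Deal with bad profiles in a separate step, then spend your labels where the model is least certain.

1. Run a doublet detector on each capture and remove the flagged cells. Normalize the rest and compute about 20 principal components.
2. Build a starting set of roughly 20. Visit the fourteen types in rotation, each time labeling the remaining cell with the greatest average expression of that type's markers. A random start would be mostly proximal tubule.
3. Train a random forest on the components. It usually chooses more useful cells than logistic regression does.
4. For each unlabeled cell, calculate H = −Σ p log₂ p, where p runs over its predicted type probabilities.
5. Label the ten cells with the largest H. If one looks like an artifact, reject it and take the next in line.
6. Retrain and repeat the scoring and labeling until you have 400. Watch for absent types, because one that resembles a labeled neighbor may never score highly.

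You may be tempted to avoid ugly profiles by moving step 5 down to around the 75th percentile. Expect that to leave you worse off than choosing at random, even though taking the top scores generally beats random. The reason is unproven, but rare types and hard boundaries may lie in the extreme tail. Random selection puts a quarter of its labels in the top quartile and covers everything else too, while a narrow band gives up both benefits.

Use your older dataset to measure the gain. Compare this procedure with random selection at equal budgets over about ten train-test splits, scoring balanced accuracy on held-out cells. Put any gentler cutoff, even the 95th percentile, through the same check. The expected ranking assumes clean data and dependable labels, and is not established if many doublets survive or your calls are unreliable.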